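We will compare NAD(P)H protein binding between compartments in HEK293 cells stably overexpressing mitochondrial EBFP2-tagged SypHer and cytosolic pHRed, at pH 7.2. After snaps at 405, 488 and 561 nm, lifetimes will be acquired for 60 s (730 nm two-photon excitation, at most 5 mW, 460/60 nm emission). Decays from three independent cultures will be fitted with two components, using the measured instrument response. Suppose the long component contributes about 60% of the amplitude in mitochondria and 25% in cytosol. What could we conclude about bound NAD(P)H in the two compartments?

A cell in this experiment first receives three brief visible exposures, then a minute of infrared scanning. In warm, buffered medium with substrate, those snaps and at most 5 mW are unlikely to disturb its metabolism enough to turn a 25% long component into 60%. It should still be close to its resting state when measured.

During that minute, however, NAD(P)H is not the only molecule responding. Each mitochondrial sensor carries EBFP2, which absorbs maximally near 385 nm, is readily excited by two photons at 730 nm, and emits near 450 nm, inside the 460/60 window. Its lifetime of roughly 3 ns resembles that of bound NAD(P)H, so a two-component fit will merge them, however well the instrument response is measured. The brief 405 nm snap will not bleach it away. Cytosolic pHRed emits in the red and adds no equivalent signal.

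If both compartments truly had a 25% long component, EBFP2 would need to supply just under half the mitochondrial amplitude to produce 60%. That is readily plausible, because each EBFP2 molecule is far brighter than NAD(P)H and is overexpressed and concentrated in the matrix.

The result therefore would not establish greater NAD(P)H binding in mitochondria, although that may well be true. The mitochondrial value is probably inflated by EBFP2, while the cytosolic value is more credible away from mitochondria. The comparison should be repeated in cells lacking EBFP2, locating mitochondria with a far-red marker. Imaging parental cells at identical settings would show how much signal the tag adds.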